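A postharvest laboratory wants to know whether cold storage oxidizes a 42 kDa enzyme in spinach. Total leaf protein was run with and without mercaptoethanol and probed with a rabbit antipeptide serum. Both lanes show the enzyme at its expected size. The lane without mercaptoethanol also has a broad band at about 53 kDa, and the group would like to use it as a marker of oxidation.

Start from what makes a band. Signal at any position is specific binding plus background, and background depends on both the amount of protein there and its tendency to bind antibody.

Subtracting the reduced lane from the unreduced lane therefore gives:

Difference = change in target signal + change in background.

Reading the difference as oxidized enzyme assumes that the second term is zero. At 50–55 kDa, however, sits the Rubisco large subunit (RbcL), the dominant leaf protein, which can give more nonspecific signal when unreduced. That alone could create a band that mercaptoethanol erases, so suspect RbcL first.

To isolate the second term, remove the first by running unreduced extract from a knockout. Persistence means that the band is off-target. If no knockout exists, probe unreduced lanes with preimmune serum, an unrelated antibody and secondary alone, or deplete Rubisco.

Also overlay the signal on a total protein stain. Matching RbcL in position and shape, without monomer loss, favors background. Evidence for this effect is limited and its mechanism is unknown, so these controls must decide for your serum.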